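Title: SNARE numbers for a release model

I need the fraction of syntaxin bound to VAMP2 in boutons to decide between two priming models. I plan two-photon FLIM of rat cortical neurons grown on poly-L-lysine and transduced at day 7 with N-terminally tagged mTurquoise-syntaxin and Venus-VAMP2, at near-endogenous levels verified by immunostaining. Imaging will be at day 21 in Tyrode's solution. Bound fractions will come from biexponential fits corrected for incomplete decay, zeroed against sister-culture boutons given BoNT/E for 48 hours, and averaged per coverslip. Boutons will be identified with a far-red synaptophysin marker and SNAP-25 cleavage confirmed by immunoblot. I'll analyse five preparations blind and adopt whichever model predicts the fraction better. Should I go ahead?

The short-lifetime component in this experiment counts mTurquoise molecules with a working Venus within several nanometres. The question is how closely that tracks syntaxin bound to VAMP2.

Several concerns are already contained. mTurquoise decays nearly monoexponentially, incomplete decay is corrected, and a far-red marker should contribute little to the donor channel. Near-endogenous expression limits artificial assembly, although crowding could still produce some bystander transfer.

That expression level also leaves native VAMP2 competing for tagged syntaxin. A donor bound to untagged VAMP2 looks free, as does one paired with immature Venus or held too far from it by syntaxin's long N-terminal region. As a rough illustration, equal amounts of tagged and native VAMP2 would halve the apparent bound fraction. This alone could favour the wrong model.

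The reference raises a separate difficulty. BoNT/E removes only the last 26 residues of SNAP-25, leaving syntaxin and VAMP2 intact. That blocks fusion, but need not prevent the N-terminal ends of the SNARE motifs from associating. Tags on that side can report a partly zippered complex much as they report a complete one, and already assembled complexes resist cleavage. The immunoblot therefore establishes cleavage without establishing zero binding. Subtracting this signal could remove the very population on which priming models differ, while two days of silencing may also alter the boutons.

The measurement is worth making with two changes. First, set the baseline with a vesicle-targeted Venus-VAMP2 mutant unable to form SNARE complexes, at matched expression, keeping BoNT/E as a perturbation. Second, calibrate for invisible complexes using the measured tagged share of bouton VAMP2 and an assembled complex carrying the same tags. As planned, underestimation is very likely, though its size is uncertain. A model should be adopted only if the predictions, including any post-fusion complexes, differ by more than the remaining calibration uncertainty.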